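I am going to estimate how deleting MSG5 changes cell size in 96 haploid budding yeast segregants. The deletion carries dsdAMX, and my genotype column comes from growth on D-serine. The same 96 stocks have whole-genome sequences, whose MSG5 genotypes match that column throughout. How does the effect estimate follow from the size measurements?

Each measurement is its true genotype's mean plus noise. If balanced groups are mislabeled randomly and symmetrically at rate e, each observed mean includes a fraction e of the other genotype, so the expected difference is (1 − 2e) times the true effect. This matters for unverified dsdAMX plate calls, where a tenth or more may be wrong.

Your calls already agree with the sequence of every stock, so e is effectively zero and the multiplier is one. Use the column as it stands, subtract the intact group's mean from the deletion group's mean, and report the usual confidence interval.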